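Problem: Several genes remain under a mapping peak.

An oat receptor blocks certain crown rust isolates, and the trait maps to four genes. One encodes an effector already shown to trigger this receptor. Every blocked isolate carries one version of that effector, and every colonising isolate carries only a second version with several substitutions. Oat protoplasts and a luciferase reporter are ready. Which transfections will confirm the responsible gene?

Run the usual pairwise assay, testing each effector version with the receptor. Include receptor-only and receptor-free wells, equalise DNA, and check that both proteins accumulate. Receptor-dependent loss of signal with only the blocked isolates' version confirms ordinary recognition.

Adding candidates to receptor plus effector to look for rescue matters when colonising isolates retain an intact, expressed trigger, because the mapped locus may then encode a suppressor. Here the validated trigger sits inside the interval and its variation already matches every isolate's phenotype, so the simple pairs address the question.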